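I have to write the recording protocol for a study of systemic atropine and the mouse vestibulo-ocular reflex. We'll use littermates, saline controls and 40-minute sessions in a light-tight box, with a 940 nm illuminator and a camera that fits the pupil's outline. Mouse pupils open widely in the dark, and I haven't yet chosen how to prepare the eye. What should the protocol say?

Visual cues from the illuminator would be most people's first concern, but 940 nm is effectively invisible to mice.

Before copying a standard preparation, I should ask whether it works through anything that the study drug blocks. If so, it will be weakest in the animals I care most about. Where two forces set the quantity I need to control, it makes more sense to work also on the one that is still accessible.

The standard choice would be pilocarpine, which drives the muscarinic sphincter against the adrenergic dilator. Atropine blocks muscarinic receptors, so I suspect that treated pupils would remain too wide and leave me with good data from controls only. Carbachol would face the same obstacle. The experience I'm drawing on is with scopolamine, however, and I can't assume that its fix carries over.

My draft will pair pilocarpine with brimonidine 0.2%/timolol 0.5%, since brimonidine cuts the noradrenaline that drives the dilator. As a trial schedule, I'll apply 1–2 μL at injection and a similar volume of 1–2% pilocarpine five minutes on, wicking after each and recording 15 minutes later. In atropine-treated mice in darkness, I'll compare this with pilocarpine alone, monitoring alertness and temperature. The combination should give smaller pupils and continuous tracking for all 40 minutes. If it does, I'll prescribe the lowest adequate dose for every animal, including controls and baseline sessions.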